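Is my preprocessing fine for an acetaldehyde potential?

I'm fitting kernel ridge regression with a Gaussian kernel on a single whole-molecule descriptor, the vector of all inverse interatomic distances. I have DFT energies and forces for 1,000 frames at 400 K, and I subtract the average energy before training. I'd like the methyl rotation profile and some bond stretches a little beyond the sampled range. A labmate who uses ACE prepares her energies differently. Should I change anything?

A hasty answer would send you off to refit against isolated-atom energies and wrongly promise safer scans. That advice belongs to body-ordered linear models like your labmate's. Their interaction terms disappear as atoms separate, leaving the one-body terms to define the energy of free atoms. Setting those from the mean erases the binding well and can turn unsampled barriers downhill.

Your kernel acts on the whole molecule at once. It has no explicit body ordering and no one-body terms to pin, so that argument doesn't apply. Keep subtracting the training average, fit energies and forces, tune the kernel width and ridge penalty on held-out stretches of trajectory, and add the average back when predicting.

Your model can still extrapolate badly for lack of data. Compute a few DFT points along each scan, and add training geometries wherever they disagree. Don't expect a different energy zero to repair bond breaking. Direct evidence on kernels is sparse, but those same DFT points let you check both offsets cheaply.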